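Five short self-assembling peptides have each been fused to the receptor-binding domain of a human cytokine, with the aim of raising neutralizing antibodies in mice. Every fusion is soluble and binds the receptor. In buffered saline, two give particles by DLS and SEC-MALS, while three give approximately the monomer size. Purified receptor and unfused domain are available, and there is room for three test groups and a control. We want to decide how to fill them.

Start with what produces the sizing signal. If n monomers associate reversibly, the oligomer concentration is K[M]^n, where K is the association constant and [M] is free monomer concentration. The assembled mass fraction is

f = nK[M]^n / ([M] + nK[M]^n).

Dilution drives f toward zero, and K depends on the surroundings. A small f in buffer therefore does not fix its value in crowded tissue. Sizing also cannot report interactions with antigen-presenting cells. Neither mechanism is proven, but an apparent monomer can be substantially more immunogenic than unfused antigen.

It follows that we should set no minimum size. We keep monomeric fractions and reject only for impurity, precipitation, low yield or lost binding.

Next consider a receptor-coated surface. Simple dissociation obeys dR/dt = −koff × R, where R is the response. Integrating from its initial value R0 gives

ln(R/R0) = −koff × t.

An oligomer can remain attached when one contact releases, making this plot shallower. We therefore inject fusion and unfused domain over a plasmon resonance chip at 200 nM for two minutes and record fifteen minutes of dissociation. Scarce oligomers imply a small effect, so we judge it against about six replicates and exclude nothing for its absence.

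Lymph node signal reflects both arrival and clearance, so early and late rankings can differ. If mice can be spared, we inject comparably labeled fusion and control into opposite footpads and compare popliteal nodes for at least 72 hours.

These hints have little validation and no cutoffs. We combine them with prior assembly evidence and peptide diversity, include apparent monomers, and settle ties toward small or shielded scaffolds. Finally, we immunize alongside the identical unfused domain, matching dose and adjuvant, measure neutralization and antigen and scaffold titers, and check which hints held.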